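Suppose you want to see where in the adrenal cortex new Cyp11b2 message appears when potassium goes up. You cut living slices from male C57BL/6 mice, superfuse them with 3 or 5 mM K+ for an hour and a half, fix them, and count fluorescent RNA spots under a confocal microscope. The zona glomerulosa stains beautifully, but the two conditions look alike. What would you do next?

Most people would turn up the potassium. Change the donors first, and use females. Isolated female mouse adrenal tissue roughly doubles this message after that step, while male tissue seems not to respond, even though living males raise aldosterone on a potassium-rich diet. Give your females potassium-deficient food overnight, as the working recipe does, though nobody has established that it is essential. Then compare each animal's two glands, one at 3 mM and one at 5 mM, for 90 minutes. The male evidence is slim, so run some males alongside and score them separately.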